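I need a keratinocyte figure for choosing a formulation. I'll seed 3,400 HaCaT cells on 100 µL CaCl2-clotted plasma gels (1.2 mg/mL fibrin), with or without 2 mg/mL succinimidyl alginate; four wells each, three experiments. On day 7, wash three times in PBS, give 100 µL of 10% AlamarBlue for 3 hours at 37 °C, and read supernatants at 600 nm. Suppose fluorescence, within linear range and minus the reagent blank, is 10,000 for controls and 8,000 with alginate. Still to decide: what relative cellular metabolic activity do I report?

The arithmetic gives me 8,000 divided by 10,000, or 80%, so I need to decide whether anything besides the cells could plausibly account for that gap. Emission at 600 nm is suitable for resorufin, and the readings are in the linear range.

My first thought is that dye diffuses into the gel, so the supernatant holds only part of the resorufin produced. With 100 µL of reagent over 100 µL of gel, that loss is substantial, but it cancels in the ratio if the gels behave alike. To explain the whole difference, the alginate wells would need about 25% more effective volume for the dye to occupy. Both gels are more than 99% water and were cast at the same volume, and resorufin is small and mostly anionic, so it has little reason to bind negatively charged alginate. Markedly different shrinkage or digestion by day 7 could matter, but that would be visible in the wells, and nothing given suggests it.

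I also wonder about using a reagent blank that contains no gel. The gels would need to differ by 2,000 units of cell-free signal to create this result. Alginate is not an effective reductant under these conditions, the succinimidyl esters will have reacted or hydrolysed long before day 7, and the plasma and washes are common to both groups. Reading the supernatant also avoids differences in gel turbidity. I would expect any remaining background difference to be small.

I would report the alginate formulation as having about 80% of the control's cellular metabolic activity on day 7, a 20% reduction, with the spread across the three experiments. That is activity per well, reflecting both cell number and activity per cell, so I would not describe it as 20% cell death.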